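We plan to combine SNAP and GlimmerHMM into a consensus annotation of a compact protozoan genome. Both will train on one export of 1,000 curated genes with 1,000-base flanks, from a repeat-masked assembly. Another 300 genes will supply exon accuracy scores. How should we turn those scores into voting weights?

Spurious predictions in repeats are the standard worry, but your masking addresses that. I would look instead at giving different tools identically prepared input, because their scores then mix ability with tolerance of that preparation. In medaka eggs, injecting every DNA construct into the cytoplasm similarly conceals one that excels in yolk.

For you, the preparation is the flank. Evidence is thin and the cause unknown, but SNAP can score up to ten exon points lower at 1,000 bases than at 250, while GlimmerHMM holds steady. Your weights would lock in an avoidable weakness.

Flank length can matter as much as how many genes you curate, so tune it for each program before weighting. Train both with 250, 500 and 1,000 bases, and keep each one's best export on your tuning genes. Weight those two models by their exon scores, then check the consensus once on a reserved chromosome.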